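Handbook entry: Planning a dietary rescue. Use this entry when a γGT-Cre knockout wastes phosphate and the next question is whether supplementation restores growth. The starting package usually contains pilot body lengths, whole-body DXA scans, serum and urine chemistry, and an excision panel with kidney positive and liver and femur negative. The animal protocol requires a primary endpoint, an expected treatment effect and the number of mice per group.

1. Test the spine for excision before choosing the endpoint. γGT-Cre can recombine there while femur stays negative. Phosphate cannot undo congenital vertebral fusion, so a successful treatment could look like a failure if judged by body length. Sample lumbosacral vertebrae, cord and tail vertebrae separately, alongside kidney cortex, long bone, intestine and endocrine organs.
2. Use several mutants, including deformed ones. Check germline deletion in ear or muscle, because tail DNA may reflect regional activity.
3. Score tails from birth and radiograph spines regardless of appearance. Count malformations by genotype, since wedging and fusion can shorten the trunk and push projected density either way.
4. Reanalyze the pilot by region. If the spine is positive, make length or density of an excision-negative limb bone the primary endpoint, supported by minerals and hormones. This better isolates the deficit that diet might correct.
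5. Size the experiment from that endpoint. For 80% power at two-sided 5% significance, mice per group ≈ 16 × (SD / expected improvement)². Using the whole-body deficit may overstate what is recoverable, and halving the improvement quadruples the number needed.
6. Map any spinal recombination with a reporter in embryos and adults, and check expression of your gene there. Deletion may be harmless in cells that never use it.
7. Check attribution with an independent or adult-induced proximal tubule driver. A defect that vanishes despite similar phosphate wasting suggests an extrarenal or developmental origin. For null/flox crosses, include Cre-negative null/flox controls to account for body-wide heterozygosity.
8. If spine cannot be sampled, list the tested tissues in the protocol and say that axial deletion has not been ruled out.

Support for this concern is limited, and the link between spinal deletion and deformity is inferred. Take malformation rates from your own colony, and allow for renal and local effects in the same mouse.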